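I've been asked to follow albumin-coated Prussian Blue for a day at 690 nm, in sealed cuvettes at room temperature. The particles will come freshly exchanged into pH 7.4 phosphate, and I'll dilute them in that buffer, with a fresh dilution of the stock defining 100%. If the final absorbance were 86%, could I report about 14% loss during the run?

Evaporation is the obvious overnight worry, but the cuvettes are sealed.

I am assigning a whole change to one process, which exaggerates it if another contributes. Labelled malate in maize leaves can overstate the photosynthetic pool that way, probably because other pools take up label too. For Prussian Blue, the candidate is the reversible blue shift and roughly 20% drop within seconds of moving from water to pH 7.4, which can pass for decomposition.

That requires a pH difference between reference and sample. My stock, reference and assay all share one buffer, so there is no step between them. I'll use the planned reference and report about 14% loss over the run, as judged by absorbance.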